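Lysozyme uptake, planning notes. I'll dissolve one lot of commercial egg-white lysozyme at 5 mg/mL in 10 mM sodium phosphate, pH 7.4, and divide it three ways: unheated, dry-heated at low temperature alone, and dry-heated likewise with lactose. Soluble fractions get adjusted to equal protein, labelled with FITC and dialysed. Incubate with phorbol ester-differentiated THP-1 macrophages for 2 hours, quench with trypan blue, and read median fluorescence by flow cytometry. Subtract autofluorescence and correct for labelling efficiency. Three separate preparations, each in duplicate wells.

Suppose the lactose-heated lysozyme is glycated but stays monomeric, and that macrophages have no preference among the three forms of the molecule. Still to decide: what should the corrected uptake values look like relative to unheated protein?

Let's write each result as a ratio to unheated protein and ask what fails to cancel when the cells have no preference.

We might first suspect endotoxin, since lipopolysaccharide can change macrophage behaviour. But all three arms come from one lot, and mild dry heat will not destroy it, so whatever came with the lysozyme is shared. Only the lactose or separate handling could add more. That extra amount would have to change uptake appreciably within two hours, in cells already differentiated with phorbol ester and already exposed to the common background. With clean lactose and buffers, we would expect a small effect at most.

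Next we look at the label. Lactose and FITC both react with amino groups, so the glycated protein will probably carry less dye. That would lower its raw signal, but it is exactly what our labelling correction addresses. The correction could fall short if heavily labelled molecules quenched their own fluorescence, but at around one dye per molecule or less, this should be minor. Acidic endosomes also dim fluorescein, but with the same uptake route that factor should be similar across the arms.

Then we check the dose. Residual lactose would inflate a copper-based protein assay, and some labelled lysozyme may precipitate during dialysis. A 20% dosing error could give a similar error in uptake. However, measuring labelling efficiency already requires a protein concentration after dialysis, so we can use that value, from dye-corrected absorbance at 280 nm, to confirm equal dosing.

So we should expect corrected uptake of about 1.0 relative to unheated lysozyme for both the heat-only and lactose-heated forms, within the scatter between preparations. The glycated sample may look dimmer before correction, but that difference should largely disappear afterwards.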